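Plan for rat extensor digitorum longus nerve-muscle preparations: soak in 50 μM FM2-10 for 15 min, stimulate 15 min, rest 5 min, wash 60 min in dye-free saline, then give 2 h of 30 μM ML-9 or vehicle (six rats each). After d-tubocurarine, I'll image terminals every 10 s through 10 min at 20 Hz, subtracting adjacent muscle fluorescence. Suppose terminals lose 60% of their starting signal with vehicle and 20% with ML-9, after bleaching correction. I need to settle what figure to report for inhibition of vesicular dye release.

The first thing I'd weigh is whether surface dye washing off could pass for release. FM2-10 leaves exposed membranes in about a second, and although diffusion out of the muscle takes minutes to tens of minutes, your preparations have three dye-free hours before imaging. Even with a pessimistic 30-minute clearance half-time, under 2% of the surface dye would remain, and only a fifth of that would leave during recording. Washout would need to remove about ten percentage points of starting signal in both groups to shift inhibition from 67% to 80%, which is implausible here.

That long wait could also let labelled vesicles empty spontaneously. At roughly one to a few events per second, you would lose 10,000 to 30,000 vesicles from a pool of around 200,000. That leaves ample signal, and normalising to starting brightness accounts for the loss.

The control could also be running short of releasable dye. Your 12,000 stimuli, at a few tens of quanta each, demand more fusions than there are vesicles, so destaining will slow as emptied vesicles are reused. This means the endpoint may understate the effect on initial rate, which your 10-second frames can give separately. It remains a valid measure of cumulative release.

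I'd report about 67% inhibition of vesicular FM2-10 release over 10 minutes at 20 Hz, calculated as (60 − 20)/60. Give the underlying losses of 60% and 20% alongside it, and describe it as dye release, since transmitter output wasn't measured.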